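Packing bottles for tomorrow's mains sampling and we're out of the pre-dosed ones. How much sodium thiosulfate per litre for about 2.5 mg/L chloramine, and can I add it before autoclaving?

Use 100 mg of sodium thiosulfate pentahydrate per litre of sample, which is 1 mL of a 10% w/v solution in a one litre bottle. Yes, you can add it before autoclaving, as it withstands a normal cycle at 121 °C for 15 minutes. That dose comfortably covers 2.5 mg/L chloramine and is fine for routine microbiological culture.

For the stock, dissolve 10 g of pentahydrate, or 6.4 g of the anhydrous salt, in deionised water and make up to 100 mL. Add 0.5 mL to a 500 mL bottle, 0.25 mL to a 250 mL bottle or 0.1 mL to a 100 mL bottle. Autoclave with the caps loose and tighten them once cool. It doesn't matter if the drop dries, because it redissolves on filling.

Borosilicate glass and polypropylene are both suitable. If your bottles are sterile polystyrene or PET disposables, they won't survive autoclaving, so add filter-sterilised stock aseptically instead.

Tomorrow, don't rinse the bottles or let them overflow. Leave about 2.5 cm of headspace and invert a few times to mix. Take your residual reading from a separate, undosed container using the total chlorine test, since the free chlorine test won't measure chloramine properly.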